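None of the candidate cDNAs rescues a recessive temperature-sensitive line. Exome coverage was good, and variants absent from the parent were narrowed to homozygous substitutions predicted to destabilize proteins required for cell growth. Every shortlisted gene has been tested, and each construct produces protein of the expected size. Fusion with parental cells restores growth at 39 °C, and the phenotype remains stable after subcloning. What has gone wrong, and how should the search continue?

Most likely the filter discarded the causal mutation. It assumed a heat-labile version of an essential protein, whereas the fusion and subcloning only establish a stable, recessive defect. I would consider these possibilities, in order:

- The cells have lost a gene needed only at high temperature. Essentiality is usually scored at 37 °C, where such a gene can look dispensable. Drop that filter and recover stops, frameshifts, splice changes and damaging substitutions in all genes. Knockouts of the right gene, made in the parent at the permissive temperature, should reproduce the heat sensitivity.
- The mutation was called heterozygous. Look for two different hits in one gene, or one hit with the other allele silent, which cDNA sequencing will reveal.
- The stability prediction missed it. Restore substitutions at conserved residues, since these can disrupt binding or catalysis without unfolding the protein.
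- The lesion escaped variant calling. Compare exon read depth with the parent for deletions. Promoter changes, deep intronic mutations and silencing need other data.
- A rescue was falsely negative. Correct size does not prove activity, so retest a compelling candidate untagged and at modest expression.

Reanalyze the existing reads first, since that is free. To shorten the new list, stain DNA, tubulin and actin after a day at each temperature and, if a specific process fails, favor genes involved in it or in related steps. Then run RNA-seq on parent and mutant at the permissive temperature and about six hours after shifting, ideally in triplicate. This reveals missing transcripts, abnormal splicing and expression of only the mutant allele in one experiment. Unless a damaged gene clearly fits the defect, hold off ordering constructs until you have these results.

If nothing stands out, let selection find the gene. Introduce a wild-type cDNA library in a retroviral or lentiviral vector at a multiplicity of about 0.3, allow two or three days for expression, and select at 39 °C for two weeks. Recover inserts by PCR and retest them individually. Plate equal numbers of empty-vector cells to measure reversion, and keep any revertants, because a second change in a mutated gene can identify it. Whole-genome sequencing is the next fallback.

Confirm the eventual hit by repairing the endogenous lesion, since an overexpressed suppressor can also restore growth.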